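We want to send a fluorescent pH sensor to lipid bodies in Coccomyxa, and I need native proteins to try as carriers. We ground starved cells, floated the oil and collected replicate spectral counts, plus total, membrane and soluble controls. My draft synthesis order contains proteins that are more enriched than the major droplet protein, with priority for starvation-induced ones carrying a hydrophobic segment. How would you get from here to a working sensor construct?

Revise the order first, because your filter could exclude the best carriers. In crude preparations, authentic coat proteins can lack enrichment altogether. Provided the major droplet protein is plentiful and stained droplets look intact, keep the dataset and abandon that benchmark.

Average each reproducible protein's share of length-corrected counts across oil replicates. Skip evident contaminants and order mostly the most abundant, including some unenriched ones. Induction and hydrophobic segments should not outweigh abundance. Support for this ranking is slim and many candidates will miss, so attach the sensor only after confirming colocalization with a neutral lipid dye.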